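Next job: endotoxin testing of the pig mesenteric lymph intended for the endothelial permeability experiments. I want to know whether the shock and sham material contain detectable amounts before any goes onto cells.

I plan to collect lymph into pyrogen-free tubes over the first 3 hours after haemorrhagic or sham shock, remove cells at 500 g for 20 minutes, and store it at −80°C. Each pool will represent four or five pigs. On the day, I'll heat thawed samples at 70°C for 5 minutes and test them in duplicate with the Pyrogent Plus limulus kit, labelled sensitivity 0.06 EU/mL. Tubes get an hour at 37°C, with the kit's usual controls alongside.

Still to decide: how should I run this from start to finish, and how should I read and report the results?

Run it as planned, and read each pool as positive or negative at 0.06 EU/mL, multiplied by any dilution.

Collect, spin and freeze using pyrogen-free materials throughout. Thaw, vortex well and heat at 70°C for 5 minutes. If the lymph coagulates, dilute a fresh aliquot in endotoxin-free water before heating. Set up duplicates of each pool with the usual controls: water, standards at 0.125, 0.06, 0.03 and 0.015 EU/mL, and each pool spiked to about 0.125 EU/mL before heating. Mix 0.1 mL of sample with 0.1 mL of lysate, leave undisturbed at 37°C for 60 minutes, and invert once through 180 degrees.

A firm gel that holds is positive, and anything else is negative. The water must stay liquid, the standard endpoint must fall within twofold of the labelled sensitivity, and the spiked lymph must clot. Repeat discordant duplicates.

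Report negative undiluted pools as below 0.06 EU/mL. Titrate positives twofold and multiply the last clotting dilution factor by 0.06. List shock and sham results by pool, with the number of pigs in each.

Could lymph inhibit the reaction and hide endotoxin? It contains plasma-type inhibitors, but the heating is there to inactivate them, and the routine spiked control exposes any that remain. If a spike fails, dilute and retest, remembering that 1:10 raises the limit to 0.6 EU/mL. With a clotted spike, a negative pool can be reported as having no detectable endotoxin.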